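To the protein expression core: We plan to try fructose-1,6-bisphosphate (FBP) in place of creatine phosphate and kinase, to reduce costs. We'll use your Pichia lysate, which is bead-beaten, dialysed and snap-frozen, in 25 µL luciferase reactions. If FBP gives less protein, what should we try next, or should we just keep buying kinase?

You would be judging a newcomer under conditions established for the incumbent, which can make a conditional weakness look absolute. Similarly, some mutant fly nerves seem unable to compensate for blocked muscle receptors in the usual low-calcium bath, yet compensate at natural calcium levels.

Our dialysis is your low-calcium bath. It probably depletes small molecules that glycolysis needs to use FBP, while the kinase works independently, so you could abandon a good fuel.

Ask us next for lysate made without dialysis or gel filtration. On limited evidence, FBP can then pull ahead, to about double the creatine phosphate yield. Adding NAD and phosphate back seems not to achieve this, and NAD can lower crude-lysate output. We'll split a batch so that you can test both fuels, with and without dialysis, starting at 20 mM and 35% lysate.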